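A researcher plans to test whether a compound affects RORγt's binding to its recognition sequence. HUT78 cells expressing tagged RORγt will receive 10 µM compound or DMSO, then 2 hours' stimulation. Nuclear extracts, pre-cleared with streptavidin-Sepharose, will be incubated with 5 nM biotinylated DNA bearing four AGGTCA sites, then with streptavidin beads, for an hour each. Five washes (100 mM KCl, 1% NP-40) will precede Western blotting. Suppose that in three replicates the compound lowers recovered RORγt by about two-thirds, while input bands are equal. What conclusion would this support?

Let's start with what the band measures: tagged RORγt that stays on the DNA beads through five washes. If the compound had no effect on that, equal inputs should give equal recovery. Less protein in the nuclear extract could imitate reduced binding, but it would take about a threefold difference, which our input bands exclude.

Could we be watching protein stick to the beads or to DNA indiscriminately? That background would have to make up most of the control band and also respond to the compound. Pre-clearing and repeated detergent washes make this unlikely, and a mutated-site probe would confirm sequence specificity.

We should also ask whether the compound survives the journey. It is given to cells, then diluted during extraction and incubation, so a reversible effect could fade. That would mainly hide inhibition, and would not create the loss we see. It does limit what we can say about mechanism, because the extract could retain a change in RORγt's modification or partners after the compound has gone.

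We can therefore conclude that treating cells with 10 µM compound reduces the ability of their nuclear RORγt to bind this recognition-site DNA, with about one-third as much recovered, and that reduced nuclear abundance does not explain it. This does not establish direct interference with the DNA-binding domain, a threefold affinity change, or lower occupancy at endogenous genes. Adding compound to purified RORγt would test direct action, and chromatin immunoprecipitation would test occupancy.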